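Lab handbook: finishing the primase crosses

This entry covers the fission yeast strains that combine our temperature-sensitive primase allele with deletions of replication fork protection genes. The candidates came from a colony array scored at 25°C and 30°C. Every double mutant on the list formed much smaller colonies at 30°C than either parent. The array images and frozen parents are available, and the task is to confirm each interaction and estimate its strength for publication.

1. Remake each double mutant by tetrad dissection at 25°C, and compare it with its own siblings. This matters most because array colonies can be small through pinning errors, plate position or strain background. Keep several spores of all four genotypes.

2. Go straight on to growth measurements for this list. When a deletion seems to rescue a temperature-sensitive allele, we first blot the mutant protein at restrictive temperature, because even independent isolates may have regained it. That process makes strains healthier than expected. These candidates are all sicker, so it cannot account for them and that blot is unnecessary.

3. Confirm the genotypes and freeze the isolates promptly. Check deletions by PCR and the primase allele by sequencing, so that all later work starts from verified stocks.

4. Measure growth at 25°C and 30°C. Start from exponential cultures at equal density, and run all four genotypes together in the same medium. The primase single mutant must still grow reasonably well, or a further defect will be invisible.

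5. Calculate the interaction. Divide each growth rate by the wild-type rate to obtain fitness, then subtract the product of the two single-mutant fitnesses from the double-mutant fitness. This separates an interaction from the ordinary cost of carrying two defects. Use separate spores as replicates.

6. Add back the deleted gene, alongside an empty vector control. Growth should return to about that of the primase single mutant, which ties the extra defect to the deletion.

7. Report a consistently negative score as synthetic sickness, giving its uncertainty and the temperature, since the strength depends on how impaired the primase is. If double-mutant spores never form colonies, infer their genotypes from their siblings and report synthetic lethality under those conditions.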